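A binding protein's melting temperature can stay unchanged in a large excess of its true ligand. The protein probably kept ligand from the bacteria that produced it, and repeated dialysis can reveal the missing response.

A reconstituted translation system can run a kinase-dependent reaction with the kinase omitted, because other purified components carry it as an impurity. Adding the kinase's message then makes little difference. Both tests begin with the supposedly missing ingredient apparently in place.

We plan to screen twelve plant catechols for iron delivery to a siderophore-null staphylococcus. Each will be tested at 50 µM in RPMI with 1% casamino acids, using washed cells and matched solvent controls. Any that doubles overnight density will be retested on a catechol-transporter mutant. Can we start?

This screen too scores an addition against a background assumed to be empty.

- The protein preparation and the impure components correspond to casamino acids.
- The retained ligand and stray kinase correspond to an iron carrier.
- The flat response corresponds to useful catechols missing the cutoff.

Hold the screen. Casamino acids can supply catechol-like compounds that let the parent grow unaided while its uptake mutant fails. No cleanup is established, so prefer plain RPMI. If you keep the supplement, use one lot and titrate heat-inactivated horse serum, starting around 0.05–0.2%, to withhold iron. Start screening once unaided growth stops, 50–200 µM norepinephrine rescues only the parent, and excess iron rescues both strains.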